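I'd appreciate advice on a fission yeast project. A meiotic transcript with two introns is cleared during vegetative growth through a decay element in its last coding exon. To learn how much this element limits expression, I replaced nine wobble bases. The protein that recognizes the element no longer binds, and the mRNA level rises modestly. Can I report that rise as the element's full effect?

An RNA's abundance reflects every route that destroys it, including any your edit introduced. Those wobble changes could supply a splice acceptor for an upstream donor, diverting transcripts into decay and shrinking the rise despite complete loss of binding. Inspect the edited sequence for acceptors, then compare a small in-frame deletion that removes binding and preserves protein function. Disable the donor with and without your substitutions. If that specifically restores the missing rise, suspect splicing and report an allele that RT-PCR shows has no new junctions. The precedent is one budding yeast gene, so check directly.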